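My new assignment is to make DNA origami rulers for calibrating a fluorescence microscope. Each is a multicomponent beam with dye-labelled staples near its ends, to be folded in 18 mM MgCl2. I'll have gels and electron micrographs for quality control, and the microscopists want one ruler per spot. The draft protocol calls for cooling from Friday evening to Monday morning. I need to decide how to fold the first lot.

I shouldn't assume a weekend of cooling buys quality. In the few multicomponent designs where the effect is known, at 18–24 mM MgCl2, it adds many multimers and aggregates while giving about the same monomer band as 1–4 hours at the folding temperatures alone. Clumped rulers would spoil a calibration, so I'll try the brief anneal first.

To find the temperatures, I'll load a temperature-controlled fluorometer with 250 µL of mixture at 10 nM scaffold and 100 nM staples, exciting and detecting at 350 nm. I'll denature at 67 °C and then record for half an hour at each successive degree down. Going faster could push the apparent window too low. The steps with large scattering increases define it.

The fold itself will be 67 °C for 15 minutes, then 30 minutes per degree within that window, stretched to as much as an hour where the trace keeps rising. Then I'll cool quickly to 4 °C. Scattering won't separate rulers from clumps, so a gel follows, with electron microscopy of the front band.

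Is this certain to work? No. The benefit isn't established for modified origami, and neither is equal staple incorporation or function. I'll have to check the labelling on the fluorescence microscope.

To test it, I'll divide one mixture four ways. One tube gets the weekend ramp and one the brief program. The third gets the brief program followed by 2 hours per degree down to 40 °C, and the fourth gets it followed by 30 minutes per degree from 39 to 4 °C. Cooling outside those tails will be fast. I'll time them to finish together and load equal amounts. Extra multimers with either tail would implicate that stretch.

Incomplete folding will mean a wider window or longer holds, and aggregates everywhere will send me back to the magnesium. If the brief program is cleanest, with comparable monomer and properly labelled rulers, I'll use it for the lot.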